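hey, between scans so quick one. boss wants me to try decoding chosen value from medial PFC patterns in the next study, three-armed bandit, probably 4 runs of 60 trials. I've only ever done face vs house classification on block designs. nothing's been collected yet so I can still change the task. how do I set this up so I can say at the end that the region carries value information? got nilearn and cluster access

Design the task so chosen value comes apart from everything that travels with it, then test on held-out runs. Use independently drifting reward probabilities, shuffle the arms' screen positions each trial, and jitter about 3 to 6 seconds both before and after feedback so outcomes don't leak into choice patterns. Make about a quarter of trials forced choices, which samples low values and helps separate value from confidence. Confidence rises with chosen value and ventromedial PFC tracks it too, so a decoder could succeed on that alone. After each free choice, before feedback, have people rate the chance they picked the best arm, from a random cursor start. I'd split your 240 trials into six runs of 40, with new stimuli each run, and simulate schedules to check regressor correlations.

Fit a learning model hierarchically for trialwise values. Get one beta map per choice using least squares separate in nilearn, with ratings and feedback modelled, and run ridge regression in a predefined medial PFC mask. Leave one run out, keep scaling and tuning inside the training folds, and score the correlation between predicted and modelled value.

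The big trap coming from block designs is that value and fMRI noise both drift slowly, so shuffling trials gives an overoptimistic null. Build yours by circularly shifting values within runs, or using other participants' value sequences, then compare the group mean against it.

To claim value information, show that prediction survives controlling for response time, value difference, previous reward and, on free choices, rated confidence, which the others only partly capture. If it also survives removing the regional mean, you can say the pattern adds something. Aim for about 30 people.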